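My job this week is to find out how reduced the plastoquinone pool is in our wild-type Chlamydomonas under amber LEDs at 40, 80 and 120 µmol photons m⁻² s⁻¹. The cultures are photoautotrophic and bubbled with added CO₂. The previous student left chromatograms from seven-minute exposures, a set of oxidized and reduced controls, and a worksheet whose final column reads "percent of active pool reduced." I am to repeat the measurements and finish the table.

These chromatograms come from whole-cell extracts, so each peak combines plastoquinone serving photosynthesis with plastoquinone in storage. The worksheet isolates the active part by assuming that the stored part never changes. Over seven minutes, I cannot rely on that. A short saturating exposure reduces roughly half the total, but minutes of modest light can reach about two-thirds, probably because the pools exchange. My reduced control is therefore no upper bound.

I will load 10–15 million cells per glass-fiber filter, give each amber treatment the same seven minutes on the filter, and grind in dry-ice-cold ethyl acetate under that light.

I need fresh references for these cultures. The oxidized one gets ten minutes of far-red, above 700 nm, at 50 µmol m⁻² s⁻¹, with a 20 µM DCMU check. The reduced one gets 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, with a parallel sample given 5 µM DBMIB a minute beforehand. Even perfect agreement there will tell me only that the quickly accessible pool was saturated. I can cross-check with two-hour dark incubations, aerated for the low end and anoxic for the high end. I will not use qL, which can remain near one while plastoquinone is strongly reduced.

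Each extract gets split, with one aliquot fully reduced by 5 mM NaBH₄. Untreated plastoquinol signal over treated signal gives F. That becomes my first column, accompanied by F_ox, F_red and the spectrum, intensity and duration.

The old final column becomes an index, 100 × (F − F_ox)/(F_red − F_ox). Anything above 100% stays as calculated, and I will not read even lower values as literal thylakoid percentages. Dividing by about 0.3 magnifies errors, so I must carry through the uncertainty of both references.

Exchange is only inferred. If my samples overshoot, I will run a time course, including total plastoquinone per cell, to test for recruitment or synthesis.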